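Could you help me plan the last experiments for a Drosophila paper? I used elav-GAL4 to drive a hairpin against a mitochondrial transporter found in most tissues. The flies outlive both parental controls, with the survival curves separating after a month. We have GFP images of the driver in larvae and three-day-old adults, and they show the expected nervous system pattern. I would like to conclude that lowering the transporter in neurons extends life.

Concluding now could credit neurons with another tissue's effect, because your images cover only youth. In worms, the "neuronal" rab-3 promoter can become active in the intestine from about adult day 5. Whether your fly driver drifts needs its own test. Image it in middle-aged and old flies against age-matched nontransgenic controls, and measure reporter silencing in brain, gut, fat body and muscle at those ages. Parental controls cannot substitute for this. Wherever unexpected silencing appears, knock down the transporter there directly and measure survival. Meanwhile, attribute the extension to driver-expressing cells.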